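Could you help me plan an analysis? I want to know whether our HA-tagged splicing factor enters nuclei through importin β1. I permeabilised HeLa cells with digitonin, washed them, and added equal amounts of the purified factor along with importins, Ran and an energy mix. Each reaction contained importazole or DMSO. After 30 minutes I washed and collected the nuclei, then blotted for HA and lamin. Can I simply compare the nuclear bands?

Yes, you can. That comparison becomes misleading when living cells are making the cargo from a transfected plasmid, because importazole can then reduce its total amount within hours and weaken nuclear and cytosolic bands together. The effect varies between labs, so in such experiments you would check whole lysates and express a non-nuclear control with the same tag. You pipetted the same amount of finished protein into every reaction, which leaves no expression for the drug to suppress.

Go ahead with the standard analysis.

1. Measure HA and lamin on unsaturated exposures, and divide HA by lamin in each lane.
2. Run a reaction without importins or energy to measure cargo that merely sticks to nuclei, and subtract that background.
3. Divide the importazole value by the DMSO value within each of at least three independent experiments.
4. Include a known importin β1 cargo to confirm that the drug works in your mixture.

A reproducible reduction indicates impaired import. For independent support, leave out importin β1 alone and see whether uptake falls.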